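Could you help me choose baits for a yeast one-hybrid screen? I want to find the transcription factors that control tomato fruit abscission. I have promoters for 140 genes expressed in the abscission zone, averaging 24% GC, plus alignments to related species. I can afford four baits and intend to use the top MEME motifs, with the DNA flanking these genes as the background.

Short AT-rich sites occur so often by chance in DNA like yours that functional ones may never stand out against a flanking background. Your bait list could therefore omit an important regulator's site.

Repeat the search with a background built from all tomato promoters, and merge both lists. Since that can admit compositional artifacts, check whether each motif outnumbers its matches in dinucleotide-preserving shuffles, is commoner near the start site than in an equal window just upstream, and is better conserved than the remaining promoter bases. Correct for the number of candidates, and favor baits satisfying every check.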